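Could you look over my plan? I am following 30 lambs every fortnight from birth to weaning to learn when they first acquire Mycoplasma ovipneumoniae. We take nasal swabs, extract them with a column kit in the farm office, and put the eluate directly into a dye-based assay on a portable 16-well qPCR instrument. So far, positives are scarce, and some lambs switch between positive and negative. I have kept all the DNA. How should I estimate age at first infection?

Recheck the blank visits before estimating any ages. Nasal extracts can inhibit amplification despite the column, and a lamb with a mucky nose may test negative while shedding. That would make infection look late and intermittent.

Run every stored extract neat and at 1:10, keeping each pair in the same run. Score a visit positive if either well gives the expected melt peak. Dilution sacrifices roughly 3.3 cycles but can remove a much larger delay, so be prepared for several times more positive visits.

For pairs with two signals, calculate diluted Cq minus neat Cq. Values clearly under 3.3 point to inhibition. Your wells are scarce, so afterwards choose a working strength by counting dilution-only against neat-only detections. The benefit has not been established across instruments and mixes; if nothing is rescued and the shift is about 3.3, stay with neat.

For future visits, have your vet sample the nasopharynx, which gives more target and less background DNA. Diluted nasal extracts can still miss most carriers, so label your existing dates as first detected shedding.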